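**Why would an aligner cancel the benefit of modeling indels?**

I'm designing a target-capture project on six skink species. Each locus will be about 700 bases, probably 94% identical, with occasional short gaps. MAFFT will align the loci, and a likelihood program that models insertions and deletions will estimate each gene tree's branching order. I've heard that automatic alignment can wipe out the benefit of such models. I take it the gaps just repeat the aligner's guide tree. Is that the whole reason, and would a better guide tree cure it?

**Best answer**

You are surer of the mechanism than I would be. The effect itself is clear for ClustalW and the column-by-column model dnamlε on small simulated trees. At about 94% identity, the model recovers roughly 15–20% more correct trees, in relative terms, when given true alignments. Given ClustalW alignments, it ties with or slightly trails an analysis that treats gaps as missing data.

Alignment error is responsible, and the loss occurs even when the sequences evolve exactly as the model assumes. How those errors mislead the model is less clear. The aligner might pack unrelated bases into one column and so impose a false history. Your guide-tree idea is also plausible, but I wouldn't count on a repair that depends on it.

MAFFT and your model could behave better or worse than that pair, so test them directly:

1. Simulate a few hundred families on plausible six-skink trees, matching your locus length, divergence and gap lengths. Include any unequal rates you expect, since tree shape affects the cost.
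2. Delete every gap character and realign with your intended MAFFT settings. Using the simulator's alignments would hide the very errors you need to assess.
3. Analyze each realignment twice, once with the indel model and once with gaps as missing.
4. Score each tree as 1 if its branching order is correct and 0 otherwise. For each family, subtract the missing-data score from the indel score.
5. Average those differences. The standard error is their standard deviation divided by the square root of the number of families.

You can try another way of estimating guide trees in step 2, provided it never sees the true tree.

Build the skink gene trees with gaps as missing unless the indel model leads by more than about two standard errors.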